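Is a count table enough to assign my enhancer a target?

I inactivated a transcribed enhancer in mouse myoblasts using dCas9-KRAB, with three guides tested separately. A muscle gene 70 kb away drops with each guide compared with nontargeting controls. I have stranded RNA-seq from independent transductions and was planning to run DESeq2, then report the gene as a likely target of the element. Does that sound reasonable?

Top answer: Yes, go ahead. A count table becomes risky when an element has been physically excised. Termination signals can disappear with it, and RNAs from remaining promoters may then travel into a nearby gene and alter its measured expression. You used catalytically dead Cas9, so all those signals are still in the genome.

Give DESeq2 the raw counts, include transduction batch in the design, and contrast each guide with the nontargeting samples. Show the effect size and uncertainty for every guide so that readers can judge their agreement. Confirm that the enhancer was silenced, for example by measuring its RNA or its H3K27 acetylation.

The usual CRISPRi precautions apply. KRAB repression can spread locally, although direct silencing of a promoter 70 kb away is much less of a concern than it would be within a few kilobases. Also make sure that the cultures were equally confluent, because muscle genes respond strongly to differentiation. If those checks pass, calling the gene a likely target is fair.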